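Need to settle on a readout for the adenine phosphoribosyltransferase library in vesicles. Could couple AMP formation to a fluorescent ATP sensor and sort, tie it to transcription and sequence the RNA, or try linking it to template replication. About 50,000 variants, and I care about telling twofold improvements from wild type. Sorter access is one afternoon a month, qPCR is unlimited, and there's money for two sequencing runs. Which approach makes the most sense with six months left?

I'd choose transcription with sequencing, provided you can separate expression from the assay, because the ATP needed for translation would swamp your signal. Sorting shares that problem and allows only six sessions, while replication also needs ribonucleotide reduction.

1. Spend one month testing beads linking each gene to its enzyme. Wash, then re-encapsulate with adenine, PRPP, AMP-to-ATP coupling enzymes and transcription mix lacking ATP. Start with 30 mol% cholesterol to tighten the membrane, since nucleotides may leak between vesicles and blur differences.
2. Check by RT-qPCR that early time points resolve twofold enzyme differences, including dead-enzyme and no-adenine controls. Mix separately prepared active and dead vesicles, with and without cholesterol. More dead-variant RNA when mixed than alone indicates cross-feeding.
3. Sequence input DNA and RNA in triplicate, at 200 or more reads per variant. Save run two for retesting hits, then confirm with purified enzymes.

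If the pilot fails, switch to growth selection in an APRT-dependent strain, keeping expression low so improvements show.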